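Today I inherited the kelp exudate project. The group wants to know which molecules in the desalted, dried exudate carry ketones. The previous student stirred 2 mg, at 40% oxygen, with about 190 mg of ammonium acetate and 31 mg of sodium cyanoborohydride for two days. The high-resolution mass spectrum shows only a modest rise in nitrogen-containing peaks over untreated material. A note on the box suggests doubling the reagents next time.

Before doubling anything, I need those weights as equivalents. Sample oxygen comes to 2 × 0.40 ÷ 16 = 0.05 mmol, so the student used roughly 50 of ammonium and 10 of hydride. That may already be past the optimum. Overdosed organic matter can look much like underdosed material, so this spectrum cannot tell me which way to move.

I will center a series on 10/2, meaning 38.5 mg of acetate and, half an hour later, 6.3 mg of hydride, in 1 mL of dry methanol under argon. I will flank it with fivefold lower and higher doses and include replicate vials without reagents. After 48 hours I will evaporate, take the residues to pH 2 in the hood because of hydrogen cyanide, and extract.

I want the dose that maximizes both the nitrogen share of the signal and the nitrogen in the extract. Nobody knows why excess hurts, and kelp may behave differently, so I must measure this. If conversion still disappoints, I will try 168 hours, expecting lower carbon recovery and only modestly more ketone-bearing ions.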